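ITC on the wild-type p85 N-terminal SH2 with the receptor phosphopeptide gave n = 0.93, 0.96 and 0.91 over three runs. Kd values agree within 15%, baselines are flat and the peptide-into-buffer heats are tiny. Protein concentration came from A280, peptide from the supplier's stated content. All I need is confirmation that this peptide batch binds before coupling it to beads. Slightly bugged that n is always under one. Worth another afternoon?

No, go ahead and couple it. Three consistent runs with clean controls show that this batch binds, and n values of 0.91 to 0.96 are just what you'd expect for a 1:1 interaction.

They all fall slightly below one because the runs share the same concentration estimates. A small error in A280 or stated peptide content, or a few percent of inactive protein, would shift every run the same way. Another titration would simply reproduce that offset.

When you do the coupling, make some blocked beads without peptide alongside, so you have a background control ready for the pull-downs.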